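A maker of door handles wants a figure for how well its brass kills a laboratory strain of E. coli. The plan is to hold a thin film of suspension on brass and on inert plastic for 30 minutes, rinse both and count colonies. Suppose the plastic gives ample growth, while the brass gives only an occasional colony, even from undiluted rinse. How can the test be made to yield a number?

Let N cells be applied, with a fraction c recovered alive from plastic and a fraction s from brass. The log reduction is R = log10(Nc/Ns) = log10(c/s). N cancels, yet the survivor count, Ns, grows with it. Loading more cells therefore solves the counting problem, provided those fractions stay put.

One might expect crowding to raise s. For E. coli in wet films on pure copper, however, the 30-minute R does not fall detectably between about 10^5 and 10^9 cfu/mL. Why not? Perhaps the metal keeps supplying ions and kills on contact, or perhaps scatter conceals modest protection. Your decision needs only a measurement of R, whichever explanation holds.

That steadiness is not established for brass, and density results vary among laboratories. Prepare usual and denser suspensions from the same replicate cultures, since the growth method alters the kill. Expose them together, each with plastic controls, for one time brief enough to leave both countable, because longer contact kills more. If R shifts beyond replicate scatter, treat it as specific to each density. Otherwise, measure the brass with the denser suspension.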